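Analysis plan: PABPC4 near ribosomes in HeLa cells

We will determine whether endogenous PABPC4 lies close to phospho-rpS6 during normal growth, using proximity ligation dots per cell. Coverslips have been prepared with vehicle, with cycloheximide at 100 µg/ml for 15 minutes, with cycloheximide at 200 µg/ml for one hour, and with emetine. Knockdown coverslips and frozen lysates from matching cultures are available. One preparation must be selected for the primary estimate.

Selection will ignore the strength of the block, because emetine and prolonged, concentrated cycloheximide can deplete a regulator's signal. For each treatment, we will compute (treated − knockdown)/(vehicle − knockdown) and blot for phosphorylated and total eIF2α, checking PABPC4 and rpS6 epitope levels alongside. A preparation qualifies if the ratio is near one and eIF2α phosphorylation, which marks initiation arrest, remains at baseline. The 15-minute cycloheximide arm is the expected choice, although evidence across proteins is limited. If none qualifies, vehicle will supply the estimate. Drug arms will not be pooled.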